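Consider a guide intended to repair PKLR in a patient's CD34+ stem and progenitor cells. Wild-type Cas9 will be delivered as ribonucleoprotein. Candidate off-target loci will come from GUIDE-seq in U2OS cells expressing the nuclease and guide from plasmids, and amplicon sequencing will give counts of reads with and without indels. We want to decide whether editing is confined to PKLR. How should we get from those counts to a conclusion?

Let E be the set of off-target sites edited in the therapeutic cells, and S the set we sequence. Reads exist only for S, so at best we observe the overlap, E ∩ S. An empty overlap can mean that E is empty or that S was badly chosen. Extra depth cannot distinguish the two.

The obvious choice is S = G, the GUIDE-seq hits. But a site enters G only if it is cut in the cell line, captures a tag and is recovered in the library. G need not contain E. Indeed, all of G can be at background in CD34+ cells while sites found only by prediction carry indels.

We therefore need candidates that do not depend on that assay. Cas9 tends to cut sequences resembling its target, so search the genome by homology, for instance with COSMID at up to three mismatches in the 19 PAM-proximal bases. Call the resulting dozens of sites P, and set

S = G ∪ P.

Filtering P by editing in U2OS would restore our dependence on the cell line, and keeping only top-ranked sites would leave the rest unobserved. Keep S whole.

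Because E is defined by the treatment, measure it in CD34+ cells edited under the intended conditions. For each site and replicate, calculate

f = reads with indels / total reads covering the site.

Sequence deeply, since real values can lie below 1%. PCR errors, sequencing errors and donor variants also contribute to f, so obtain the same ratio, b, from mock-treated cells of the same donor. A site is edited when f reproducibly exceeds b.

S may still omit part of E, which fixes the wording of a negative result: report no detectable indels at the sites sequenced, with the nuclease and detection limit. For a positive result, change to high-fidelity Cas9, measure all of S again and confirm PKLR repair.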